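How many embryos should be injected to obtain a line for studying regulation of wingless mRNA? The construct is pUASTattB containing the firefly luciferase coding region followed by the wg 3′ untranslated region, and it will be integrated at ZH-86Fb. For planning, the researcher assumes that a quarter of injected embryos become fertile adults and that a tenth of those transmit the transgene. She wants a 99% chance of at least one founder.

A founder must both survive to breed, with probability s, and transmit an insertion, with conditional probability t. For N independent embryos, the chance of no founder is (1 − st)^N. Reaching a success probability P therefore requires

N ≥ ln(1 − P) / ln(1 − st).

Borrowing s from routine injections assumes that the insert is harmless. That can fail for untagged Wg protein, which may kill without Gal4, probably through basal hsp70 transcription. As s approaches zero, N grows without limit, so such constructs call for an insulated backbone. Labs disagree on Wg recovery in pUASTattB, and s should then be checked beside a harmless control.

Here the coding region is luciferase. The wg fragment is untranslated, so background expression produces no ligand, and the ordinary vector and calculation apply.

With s = 0.25 and t = 0.10, N ≥ ln(0.01) / ln(0.975), or about 182. A standard batch of 200 to 300 embryos is sufficient under these assumptions. She can count fertile adults and founders to check both planning values.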